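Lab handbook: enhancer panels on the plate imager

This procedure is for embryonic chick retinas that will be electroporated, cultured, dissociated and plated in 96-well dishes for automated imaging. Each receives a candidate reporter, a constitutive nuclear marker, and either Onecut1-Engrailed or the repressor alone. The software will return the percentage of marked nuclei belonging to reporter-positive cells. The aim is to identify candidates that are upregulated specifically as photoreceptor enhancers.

1. Reserve wells for unrelated enhancers under both effectors. By flow cytometry, the fusion raises several reporters about 2- to 4-fold, including bipolar-cell Chx10, and imaging counts the same cells. Enhancerless wells cannot substitute, as they stay essentially blank.

2. Use two or three references from different cell types, built in the candidate backbone. A single one might be a nonresponder.

3. Make sure each supplies enough positive cells to count, because tiny denominators destabilize ratios.

4. For each reporter, divide the average percentage across fusion retinas by the average across repressor-only retinas. Save these values, since even a shared rise may be biologically real.

5. Let the references choose the test. If all are unchanged, use the direct comparison. If they are mixed, check priority candidates by independent knockdown, which tests whether losing Onecut1 causes their rise. If all increase, first try candidate fold change divided by reference fold change. An interval completely above 1 supports specificity, assuming a shared background.

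6. Record any candidate that the references match as "increased, specificity not shown."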